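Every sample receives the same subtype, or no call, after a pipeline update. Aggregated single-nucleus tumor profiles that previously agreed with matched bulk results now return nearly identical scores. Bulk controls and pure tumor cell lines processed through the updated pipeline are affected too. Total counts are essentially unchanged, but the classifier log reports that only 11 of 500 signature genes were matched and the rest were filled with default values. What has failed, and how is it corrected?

Gene identifier matching has failed. With 489 of 500 genes replaced by defaults, the classifier sees almost the same input for every sample.

Compare a few matrix row names with the signature list. Most likely the update switched between gene symbols and Ensembl IDs. Otherwise, look for Ensembl version suffixes, changed capitalization, or row names lost during export. Convert to the expected identifiers using the annotation that built the matrix, strip version suffixes if needed, and sum duplicate mappings before normalization.

Rerun the bulk controls and cell lines to confirm that their earlier calls return, then reclassify everything processed since the update. If matching remains poor, restore the previous annotation. Finally, make the pipeline stop when fewer than about 90% of signature genes match.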